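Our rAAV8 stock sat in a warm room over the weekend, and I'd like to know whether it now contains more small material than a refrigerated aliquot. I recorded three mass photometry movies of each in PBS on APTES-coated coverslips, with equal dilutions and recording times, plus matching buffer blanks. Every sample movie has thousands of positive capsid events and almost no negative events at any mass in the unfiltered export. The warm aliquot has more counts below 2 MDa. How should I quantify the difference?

An ordinary blank-corrected comparison will do. Low-mass counts become misleading when capsids repeatedly land and detach, as untreated rAAV8 does on bare glass, because those contacts appear to generate a background that changes with adhesion. That behavior leaves plenty of negative events. Your unfiltered data have almost none in either aliquot, so the capsids are staying on the coated surface in both, and you can proceed as planned.

1. Apply the same calibration and event detection settings to every movie. Choose one low-mass window, from your instrument's reliable detection limit up to 2 MDa, and one window covering the capsid peaks.
2. Count the events in both windows for each recording. Your dilutions and recording times match, so no rescaling is needed.
3. Average the low-mass counts in the blanks. Subtract that average from each sample's low-mass count to obtain L. This accounts for particles and noise contributed by the buffer and coating.
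4. For each movie, calculate F = L/(L + C), where C is the capsid count. This is the share of events in those two windows that comes from small material.
5. Find the mean and standard deviation of F for each aliquot. Report the warm mean minus the refrigerated mean. Its standard error is the square root of (s₁²/3 + s₂²/3), where s₁ and s₂ are the two standard deviations.
6. Show L and C alongside F, with overlaid histograms, so that readers can see whether small particles increased, capsids decreased, or both.

If the rise in L clearly exceeds the scatter between movies, report that the warm aliquot contains more detectable small material. Describe F as a fraction of detected particles, since one broken capsid can yield several pieces and mass alone does not distinguish protein from DNA. Your repeats describe measurement precision for these two aliquots, which is what your question requires.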